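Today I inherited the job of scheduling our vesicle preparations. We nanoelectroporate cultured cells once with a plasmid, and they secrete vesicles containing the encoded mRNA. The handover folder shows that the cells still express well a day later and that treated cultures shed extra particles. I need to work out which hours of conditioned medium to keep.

My first instinct is to give packaging a day, but nothing in this folder measures packaging. Expression describes what is inside the cells, and poration raises particle counts even without DNA. Exported mRNA may already be at its maximum around hour 8, together with cellular mRNA, and be falling when secretion tops out around hour 12. Waiting could just add empty particles.

So I need samples from the very start. I will take off and renew the medium at 4-hour intervals until hour 32, including untreated and buffer-pulsed cultures. Each sample needs size exclusion, a particle total N, and a copy total M from DNase-treated RNA read against synthetic standards. Omitting reverse transcriptase will expose leftover plasmid.

Then I will plot ΣM and ΣM/ΣN against stopping time, and finish where the first flattens while the second sinks. I will reserve hours 0–16 for now, although that guide comes from limited work in one cell type. Before fixing the schedule, I must show that the pool delivers intact, translatable message.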